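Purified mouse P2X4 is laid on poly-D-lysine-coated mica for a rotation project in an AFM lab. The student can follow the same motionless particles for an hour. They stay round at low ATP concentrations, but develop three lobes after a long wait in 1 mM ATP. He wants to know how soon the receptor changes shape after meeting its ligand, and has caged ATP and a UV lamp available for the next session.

A surface that keeps P2X4 perfectly still can also delay its response from seconds to minutes and raise the ATP needed.

**Why can't he simply time the existing movies?** The delay may reflect polylysine restraining subunits or binding ATP. Raising the dose further would not reveal the unhindered timing.

**What should he do instead?** He should use weak adsorption. He covers fresh, uncoated mica with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature, then rinses into calcium-free Tris-buffered saline, pH 7.4. Protein adsorbs for about 30 minutes before a gentle rinse. With 200 µM caged ATP present, he records a baseline and uncages while taking two frames per second. Because the receptors now roam, he locates them frame by frame and averages about ten aligned particles at each matched time.

**How can he check the outcome?** UV alone should do nothing, washout should reverse the change, and lobes should show without imposed symmetry. The explanation for the surface effect is unproven, so a supported bilayer makes a useful independent reference.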